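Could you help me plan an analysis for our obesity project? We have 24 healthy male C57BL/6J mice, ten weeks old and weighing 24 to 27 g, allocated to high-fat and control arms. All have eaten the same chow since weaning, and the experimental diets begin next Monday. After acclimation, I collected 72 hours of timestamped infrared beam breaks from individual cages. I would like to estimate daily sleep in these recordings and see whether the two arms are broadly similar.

You can use the standard inactivity rule for these files. It becomes unreliable when lean mice are compared with obese mice, whose extra sleep it can erase, or when a recent diet change may have altered sleep without a matching change in movement. Your diets have not started yet. Both arms were lean and eating their usual chow during recording, and in such mice the rule agrees with EEG about 90% of the time.

1. Check the files for gaps and for blocked or flickering beams. Mark those periods as missing, so that a recording failure is not counted as a long nap.
2. For each mouse, calculate the intervals between consecutive beam breaks. Score every interval of at least 40 seconds as sleep and the remaining valid time as wake. Use the same settings for every cage.
3. Sum sleep for each day, for the light and dark phases, and in two-hour bins. Identify bouts first, then divide any that cross a boundary between the relevant bins.
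4. Average the three days within each mouse. The animal is your unit of replication, so each summary will contain 24 values.
5. Plot the individual daily profiles. Most sleep should fall in the light phase, and an unusual profile is a reason to inspect that cage's raw record and lighting.
6. Report the mean for each arm and the difference between arms with its confidence interval, both daily and by phase. Judge similarity from the size of that difference and the width of the interval.
7. Describe the outcome in your methods as sleep estimated from at least 40 seconds without a beam break, and give the animals' weights and diet.

That will answer your baseline question with the data you already have, and no additional recording is needed for it.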